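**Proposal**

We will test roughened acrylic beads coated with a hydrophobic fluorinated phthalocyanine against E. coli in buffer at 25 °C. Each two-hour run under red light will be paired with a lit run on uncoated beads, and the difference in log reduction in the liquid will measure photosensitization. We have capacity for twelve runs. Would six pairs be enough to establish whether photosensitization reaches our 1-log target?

**Review**

The number of pairs matters less than the fact that every estimate rests on one comparator assumed to do nothing special. If it has an effect of its own in the treatment's direction, that amount is wrongly deducted every time. In RNA splicing assays, a "neutral" insert that happens to suppress a splice site makes true suppressors look idle, however tight the replicates.

Here bare beads may remove around half the cells, probably by adhesion. A true 1-log kill would then read as 0.7, and you would confidently reject a coating that meets your target.

This kind of fluorinated layer can suppress nearly all the loss seen on the rough polymer, so you would be correcting for something absent from the coated reactor. That finding rests on one strain and coating, and needs confirming on your beads. Reallocate the twelve runs as triplicates of coated lit, coated dark, bare lit and bare dark. Find the extra log reduction under light for each surface, subtract the bare figure from the coated one, and compare that estimate and its confidence interval with your target.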